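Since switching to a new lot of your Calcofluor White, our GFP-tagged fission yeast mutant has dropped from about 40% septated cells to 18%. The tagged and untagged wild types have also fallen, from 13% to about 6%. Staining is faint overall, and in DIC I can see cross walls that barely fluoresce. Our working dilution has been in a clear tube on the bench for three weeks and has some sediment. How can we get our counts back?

The likeliest culprit is the old working dilution. Calcofluor deteriorates in light, and sediment suggests dye has come out of solution. Both wild types fell by about the same proportion as the mutant, and DIC shows septa the stain misses, so this looks like undercounting.

Discard that tube. Check that the stock is fully dissolved, warming it gently and spinning out any remaining particles, then dilute it fresh. Stain log-phase wild type at about 10, 25 and 50 µg/ml for five minutes in the dark. Check the concentration on the new label too, since your old dilution factor may no longer apply. Include the old lot if you have any, and use identical exposures. You want essentially every DIC cross wall to fluoresce and wild type back near 13%.

If only the old lot works, request a replacement, quoting the lot number. If both are faint, rinse the cells and stain in PBS, since acidic medium can reduce dye solubility, and check the UV source and DAPI filter. Aniline blue or DIC scoring will tide you over. If septa are bright but counts remain low, repeat with cultures at OD600 0.2 to 0.5.

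From now on, keep the stock in foil and dilute on the day. Repeat the affected counts rather than scaling them up, because thin, early septa are missed preferentially.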